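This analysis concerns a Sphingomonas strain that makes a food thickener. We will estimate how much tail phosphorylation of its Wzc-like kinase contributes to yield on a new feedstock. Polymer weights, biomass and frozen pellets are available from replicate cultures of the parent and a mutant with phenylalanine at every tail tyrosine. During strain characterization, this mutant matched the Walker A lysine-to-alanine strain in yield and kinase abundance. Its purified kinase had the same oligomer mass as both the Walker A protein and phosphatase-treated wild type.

We will treat the tail mutant as the unphosphorylated form and compare it directly with the parent.

Such a comparison misleads when tail hydroxyls help hold the oligomer together. Phenylalanine can then separate subunits as phosphate does, reversing the apparent effect, and the direction must be established with an inactive kinase, a phosphatase mutant and their combination. Here, the substituted protein assembles like the unphosphorylated protein, and the strain already behaves like the inactive kinase. No additional strains are needed.

The analysis will proceed in five steps.

1. We will subtract the precipitate recovered from uninoculated medium from each polymer weight, since feedstock components may precipitate with the product. Yield will be the corrected polymer mass divided by dry biomass from the same culture volume.

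2. We will average technical replicates within each culture. Independently grown cultures will be the units of analysis, and exclusions will be limited to documented contamination or handling failures.

3. We will blot the pellets for kinase abundance and phosphotyrosine. Any abundance difference on this feedstock will be reported beside the yield. A faint parental phosphotyrosine signal will not be taken as proof of inactivity, because the native phosphatase can keep it low.

4. We will fit log yield against strain, with culture batch as a blocking factor, and inspect the residuals. Exponentiating the strain coefficient and its 95% confidence limits will give the ratio of mutant to parent yield and its interval.

5. We will interpret an interval wholly below one as evidence that tail phosphorylation supports production, and one wholly above one as evidence that it restrains production. An interval spanning one will leave the direction unresolved.

The conclusion will apply to this strain and feedstock, since related bacteria differ in their need for kinase activity.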